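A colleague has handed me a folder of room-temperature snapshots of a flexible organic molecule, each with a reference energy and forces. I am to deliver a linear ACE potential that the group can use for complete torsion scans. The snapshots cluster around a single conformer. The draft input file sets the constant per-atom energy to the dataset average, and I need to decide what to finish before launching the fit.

That averaged constant catches my eye. It is all ACE has left when atoms separate, so I'd be claiming the molecule has no binding energy. Our scans leave the sampled basin, where that choice could produce a valley in place of a barrier.

I'll calculate each free atom in its ground spin state with matching settings, freeze the one-body terms there, and fit uncentered binding energies and forces with no intercept. Slightly worse test errors are acceptable. Since this rests on little direct evidence, I'll also compute a reference scan for comparison.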